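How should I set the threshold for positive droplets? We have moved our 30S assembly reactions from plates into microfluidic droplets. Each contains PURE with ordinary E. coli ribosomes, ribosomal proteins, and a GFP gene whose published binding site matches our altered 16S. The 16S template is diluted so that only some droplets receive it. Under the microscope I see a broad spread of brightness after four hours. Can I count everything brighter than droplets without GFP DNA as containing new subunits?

GFP looks the same whichever ribosome made it, and all your droplets contain native ribosomes. If those read the reporter, your threshold will count droplets that assembled nothing.

Make droplets without 16S template, one batch with your reporter and another with a normal Shine–Dalgarno (SD) reporter. Then make a batch with your reporter and engineered subunits as the only 30S. Include blanks, and calculate:

Leak = native signal on your reporter / native signal on the normal reporter.

Discrimination = engineered signal on your reporter / native signal on your reporter.

Experience with published pairs is inconsistent, spanning no detectable leak to about 10%, so do this in your own emulsion.

Should yours leak, one fix is to use the complement of the standard strong SD together with a complemented anti-SD. Keep them antiparallel, retain the start-codon spacing, and supply bS1. This can sharpen discrimination and lower leak to background, around 2%, though you must verify that in droplets. Those subunits will read other messages too, which is harmless for counting.

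Finally, set your threshold using complete droplets lacking only the 16S template.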